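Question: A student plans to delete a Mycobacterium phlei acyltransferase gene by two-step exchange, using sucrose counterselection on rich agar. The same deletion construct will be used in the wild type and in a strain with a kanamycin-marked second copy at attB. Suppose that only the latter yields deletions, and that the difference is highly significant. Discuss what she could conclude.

Model answer: A faulty construct is the obvious suspect, but the same one would have worked in the merodiploid.

The weakness is that one ability is being judged through an outcome requiring several. Such tests give false negatives whenever a subsidiary requirement fails. For example, T cells able to kill a tumour can be discarded by a screen that requires them to multiply, possibly because multiplication needs signals the tumour scarcely supplies.

Here, a null capable of growth must also be generated, persist among wild-type siblings and tolerate counterselection. The second copy might matter only then, making a dispensable gene appear essential.

She could conclude only that recovery differs. Deletions obtained solely in merodiploids can be fully viable in M. smegmatis, and may be in this species. She should try replacing the integrated copy in the deleted strain with an empty, differently marked attB vector, using an equal amount of gene-carrying vector as a control. She should select only the new marker, screen for kanamycin sensitivity and confirm gene loss by PCR and Southern blot. Equally easy replacement demonstrates dispensability and yields the null. Replacement by the control alone supports essentiality, and failure of both calls for regulated depletion.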